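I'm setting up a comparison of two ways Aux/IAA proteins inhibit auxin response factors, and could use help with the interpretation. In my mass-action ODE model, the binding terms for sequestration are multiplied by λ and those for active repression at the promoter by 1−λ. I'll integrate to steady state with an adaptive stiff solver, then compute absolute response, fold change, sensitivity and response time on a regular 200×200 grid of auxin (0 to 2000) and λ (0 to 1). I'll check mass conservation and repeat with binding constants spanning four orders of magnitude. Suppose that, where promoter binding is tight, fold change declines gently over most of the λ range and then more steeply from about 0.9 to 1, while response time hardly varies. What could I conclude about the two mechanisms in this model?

A bend near the edge of a sweep could be numerical, but your λ spacing is about 0.005, which puts roughly twenty points between 0.9 and 1. Each is solved separately, and solver errors should be far smaller than a visible change in fold response. A smooth decline across those points, with mass conserved, is very unlikely to be an artefact.

There is also a natural explanation. Effective binding for active repression scales with 1−λ, so a tight interaction can remain near saturation even when weakened tenfold. Only as λ approaches 1 does repression fall away, which would raise basal expression and shrink fold change. This means that λ weights binding strengths and is not the fraction of inhibition each mechanism supplies. The bend should move towards 1 as binding tightens, which your sweep will show.

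You could conclude that, in this model with tight promoter binding, active repression gives greater fold change than sequestration alone, and that a small weighting towards it preserves much of the advantage. Response time is largely independent of the balance, probably because shared turnover steps set it. The bend is real model behaviour, although its position at 0.9 depends on your parameters.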